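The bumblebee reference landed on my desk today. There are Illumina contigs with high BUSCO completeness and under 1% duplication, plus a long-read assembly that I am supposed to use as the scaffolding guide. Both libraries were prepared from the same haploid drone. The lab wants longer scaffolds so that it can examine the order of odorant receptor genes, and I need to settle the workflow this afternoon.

I should scaffold with the long-read assembly as proposed and then annotate normally. The time to distrust a guide is when it represents the same locus more than once, as a Supernova megabubbles export of a diploid animal does. Those alternative alleles can end up at separate positions in the scaffolds, however clean the starting contigs are, and pooling animals probably makes matters worse.

Here, all the DNA came from one haploid male. He had a single chromosome set, so neither assembly has a second haplotype to contribute. There is no pseudo-haplotype to select and no reason to add a haplotig purge, which could discard real members of the receptor arrays.

I will run the scaffolder, map the reads back, and confirm that long reads span the new joins, especially within receptor clusters. The usual report of contiguity, total length, gap content and BUSCO scores will follow. Where similar receptors sit side by side with ordinary coverage and well-supported joins, I will count them as distinct genes.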